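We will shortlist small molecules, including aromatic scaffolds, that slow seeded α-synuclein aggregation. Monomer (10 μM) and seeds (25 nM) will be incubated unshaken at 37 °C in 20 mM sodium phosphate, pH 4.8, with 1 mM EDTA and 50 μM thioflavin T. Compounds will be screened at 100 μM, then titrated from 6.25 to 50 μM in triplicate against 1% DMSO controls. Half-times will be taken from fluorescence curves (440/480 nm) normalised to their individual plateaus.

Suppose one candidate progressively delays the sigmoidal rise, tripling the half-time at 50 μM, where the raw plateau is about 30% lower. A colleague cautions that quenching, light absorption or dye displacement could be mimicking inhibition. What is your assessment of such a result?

Thioflavin T fluoresces when bound to fibrils, giving a signal roughly proportional to fibril mass. A compound that absorbs the light, quenches the dye or competes for its sites reduces the signal per fibril. With dye and compound both in excess over the 10 μM protein, that reduction should be roughly constant throughout a run. It changes the height of the curve, and normalising each curve to its own plateau cancels it, leaving the half-time unchanged.

To mimic a threefold delay, interference would have to hide the early fibrils almost completely and then ease off, for longer at each higher dose. Ordinary quenching, absorption and rapid binding competition do not behave that way, and a plateau retaining 70% of the signal suggests only modest interference.

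The colleague's mechanisms could therefore explain the lower plateau, which should not itself be taken as evidence of fewer fibrils, but they do not explain the dose-dependent delay. The candidate is slowing seeded aggregation under these conditions and belongs on the shortlist.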